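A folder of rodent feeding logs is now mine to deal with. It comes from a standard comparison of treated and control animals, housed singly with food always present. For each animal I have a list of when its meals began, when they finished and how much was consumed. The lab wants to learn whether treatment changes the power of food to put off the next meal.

These logs arise as an animal eats, partly digests, and eats again before it is empty. Each pause therefore reflects several meals plus some baseline waiting, and dividing by the latest meal's weight muddles them.

I will track fullness instead. Between meals, its square root falls by k × time/2, stopping at zero, and each meal then adds its grams to fullness. The emptying constant k stays equal across groups. Regressing each interval on fullness at its start, allowing for animal differences, separates baseline waiting (the intercept) from delay per gram (the slope), which I can compare between treatments.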